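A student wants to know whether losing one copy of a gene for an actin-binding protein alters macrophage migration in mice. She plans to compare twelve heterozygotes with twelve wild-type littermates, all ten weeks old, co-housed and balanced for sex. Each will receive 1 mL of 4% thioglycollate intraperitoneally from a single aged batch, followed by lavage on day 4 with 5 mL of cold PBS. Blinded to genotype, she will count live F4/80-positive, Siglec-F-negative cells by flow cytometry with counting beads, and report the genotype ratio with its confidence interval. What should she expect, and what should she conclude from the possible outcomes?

Thioglycollate should yield roughly ten million or more macrophages per mouse by day 4, mostly derived from incoming monocytes. If variation between animals is around 30%, twelve per group would give a confidence interval extending about 25% either side of the ratio. A modest effect of losing one allele could easily be missed.

Several familiar problems are already covered. Littermates, co-housing and one aged batch limit background variation, while Siglec-F excludes the eosinophils that would otherwise contaminate the F4/80 gate. Beads provide absolute counts, and blinding protects the gating.

The larger difficulty lies in everything that happens to a cell before it is counted. A monocyte must leave the marrow, circulate, enter the cavity and mature. It may then divide, die, depart through lymphatics, or attach to the omentum and peritoneal lining. Cold PBS retrieves mainly the cells that remain loose. An actin-binding protein could plausibly affect several of these steps, particularly attachment. Stickier heterozygous macrophages would appear poorly recruited despite arriving normally, whereas less adhesive ones could appear more abundant. A general motility defect might even slow both entry and exit, leaving the count almost unchanged. The size of these effects is uncertain, but blinding and extra mice cannot remove a bias that follows genotype.

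The experiment should go ahead, with its endpoint described as macrophages recoverable by lavage on day 4. A ratio convincingly below or above one would show that gene dosage alters that population, with migration as one candidate explanation. A narrow interval around one would exclude a large net change while leaving a migration defect possible, and a wide interval would be inconclusive. Any claim about migration itself should rest on a direct measurement, such as time-lapse tracking of marrow-derived macrophages from these same mice in a chemoattractant gradient.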